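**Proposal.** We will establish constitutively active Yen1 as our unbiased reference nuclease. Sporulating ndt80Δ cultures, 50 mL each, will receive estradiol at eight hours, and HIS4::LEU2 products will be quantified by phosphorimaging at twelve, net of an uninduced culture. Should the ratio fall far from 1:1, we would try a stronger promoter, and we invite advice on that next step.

**Review.** The baseline here is still growing during the measurement. Whenever an added enzyme shares substrate with the process behind a baseline, it can shrink that process, and the untreated sample then overstates the correction.

These cells go on breaking their DNA throughout arrest and repairing it into noncrossovers. Yen1 probably captures some of the immature intermediates. Expect it to appear almost wholly crossover-specific, which could lead you to discard a good reference. More expression would leave the supply of breaks untouched.

The next step should be to cut off that supply once junctions have formed normally. Introduce Rec104-FRB anchor-away, and add 1 µg/mL rapamycin when Zip1 staining shows 80–85% of cells fully synapsed. Induce only after background products level off, usually an hour later. Calculate the ratio from gains since induction within that culture, and expect roughly 1:1.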